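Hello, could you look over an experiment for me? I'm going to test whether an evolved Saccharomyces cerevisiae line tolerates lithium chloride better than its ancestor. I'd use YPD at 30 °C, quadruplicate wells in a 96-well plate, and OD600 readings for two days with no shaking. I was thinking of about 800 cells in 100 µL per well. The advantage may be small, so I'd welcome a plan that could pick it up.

Raise both the cell density and the volume. With 800 founders your counting error is under 4%, but that is false comfort here. When this yeast starts sparsely in unagitated YPD, it dots the well bottom with microcolonies, and replicates give inconsistent curves that could bury a small advantage. A denser start carpets the bottom and reproduces very well. Volume matters separately: smaller fills give clumping and extra variation, possibly because the moving plate sloshes the cells about.

Here is what I would do.

1. Bring both lines to log phase and take their OD600 in an ordinary cuvette spectrophotometer.
2. Dilute each to 0.02. Supposing a reading of 0.4, add 0.5 mL of culture to 9.5 mL of YPD.
3. Dispense 100 µL of YPD containing double the desired lithium chloride concentration, with plain YPD for controls.
4. Add 100 µL of cells and pipette gently three to six times, giving 0.01 in 200 µL.
5. Keep your quadruplicates, leave the plate unshaken, and collect readings every half hour.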